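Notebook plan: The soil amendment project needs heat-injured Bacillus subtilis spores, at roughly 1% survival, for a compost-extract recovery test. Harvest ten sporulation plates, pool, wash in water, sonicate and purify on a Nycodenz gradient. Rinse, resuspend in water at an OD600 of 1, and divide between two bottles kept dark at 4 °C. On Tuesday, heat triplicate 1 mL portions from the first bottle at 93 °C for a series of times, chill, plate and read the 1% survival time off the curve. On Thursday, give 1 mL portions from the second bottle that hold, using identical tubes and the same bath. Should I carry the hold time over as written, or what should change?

We are asking for two logs of killing, so we can first work out how much error that tolerates. On a roughly log-linear curve, a 10% change in the decimal reduction time moves survival from 1% to about 0.6% or 1.5%. A shoulder would sharpen that sensitivity somewhat, but we would still need a substantial change between Tuesday and Thursday to spoil a target of roughly 1%.

Could the spores change that much? The large differences in heat resistance come from sporulation conditions and preparation, and we pool and purify before dividing, so both bottles share that history, including the sonication. Clean spores in cold water generally change over weeks to months, against our gap of two days. Washing and the gradient remove the nutrients and debris that might prompt germination. Settling is faster, but ordinary resuspension before pipetting reverses it, and an OD600 of 1 gives around a hundred million spores per mL, leaving about a million survivors and negligible sampling noise.

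The heating matters more. A 1 mL portion takes a minute or two to approach 93 °C, against a hold probably in the tens of minutes. With the same volume, tubes and bath, however, that lag is already included in Tuesday's curve. The killing rate changes about tenfold over 10 °C, so a bath repeating within 0.2 °C shifts it by only about 5%. Heat activation may raise the early counts, but it too will act equally on both days. Compost extract may alter how many injured spores recover, but that is the effect we want to measure.

Let's carry Tuesday's hold time over to Thursday as written. With one pooled preparation, brief cold storage and matching heating conditions, we can be confident of landing near 1% survival.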